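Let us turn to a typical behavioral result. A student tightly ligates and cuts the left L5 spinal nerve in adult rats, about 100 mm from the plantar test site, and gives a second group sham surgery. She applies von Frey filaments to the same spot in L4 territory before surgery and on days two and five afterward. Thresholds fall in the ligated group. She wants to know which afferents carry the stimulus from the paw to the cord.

The spared afferents carry it. We would hesitate in a longer experiment, because cut L5 axons can grow around the ligature as a translucent strand, conduct from the sciatic nerve by two weeks and reach the paw by three to four. That route would then need testing or interrupting. But her last measurement is on day five. Even at a generous 4 mm per day, axons would have covered only 20 of the 100 mm. She can compare her groups as usual and attribute the paw's input to spared fibers.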